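Molecules do not stop rearranging when we put them away. In blood plasma, some of a protein called apolipoprotein F rides on LDL, the familiar cholesterol carrier. Over many months, even at −80°C, it lets go, so anyone examining the LDL finds too little. The measurement has come to depend on the age of the material.

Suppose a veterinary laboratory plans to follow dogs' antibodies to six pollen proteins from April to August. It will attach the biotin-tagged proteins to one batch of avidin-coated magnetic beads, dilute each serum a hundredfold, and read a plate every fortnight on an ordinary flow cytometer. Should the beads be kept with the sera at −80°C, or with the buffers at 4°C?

Here, too, something assembled once is expected to be the same months later. Proteins can unfold, break down or come loose in that time, and the error grows with the wait. The coated bead corresponds to the LDL particle, and the pollen protein to its passenger. On Luminex beads, a close relative, weeks of refrigeration raise some signals and lower others, probably because the proteins change. Biotin-tagged ones are especially prone. If these beads behave likewise, their ageing could pass for a response to the pollen season.

Although freezing fails to hold apolipoprotein F in place, it is the better choice here, since coated Luminex beads tolerate one freeze and thaw in ordinary storage buffer. Freeze single-use portions at −80°C immediately after coating and blocking. Because these beads are a different type, thaw one portion after 24 hours and compare it with a refrigerated one, looking for variation below about 10%. That tests only freezing, so also track freshly thawed control serum on every plate through August.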